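When an incidental trait adds to a score, whatever has most of that trait seems to excel. Consider memory tests that count rejecting a near-copy of a picture as detecting its alteration. Viewers also reject it when the original never comes to mind, so forgettable pictures collect undeserved credit.

Similarly, the correlation between two proteins in a super-resolution image probably depends on how plentiful they are, because sparse labelling gives a noisy pattern. A cell with more protein may appear to have better overlap. Neither measure separates its two ingredients.

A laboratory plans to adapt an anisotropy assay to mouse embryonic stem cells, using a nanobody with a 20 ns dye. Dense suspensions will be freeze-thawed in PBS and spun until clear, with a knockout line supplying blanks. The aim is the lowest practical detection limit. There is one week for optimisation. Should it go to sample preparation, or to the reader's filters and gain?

This assay also merges two ingredients, binding and the freedom of unbound probe to rotate. When an unwanted contribution is part of the quantity actually measured, measuring more precisely preserves it.

Released nucleic acids are the counterpart of forgetting and abundance. They can hinder rotation, probably by thickening the solution, and so make target-free lysate look occupied. After a week on optics, the laboratory might accept a removable background as its floor. How large it is in stem cells has to be measured.

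Start with the sample, because DNA and RNA persist in clear supernatant and are the leading suspects. Add 5 mM MgCl2, exclude EDTA, and try a Benzonase-type nuclease for 90 minutes at 37 °C before spinning at 20,000 × g. If the suspicion holds, digested knockout lysate should read below its enzyme-free twin. Extend digestion to a plateau, investigate optics only if an offset remains, and derive the limit from digested blanks.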